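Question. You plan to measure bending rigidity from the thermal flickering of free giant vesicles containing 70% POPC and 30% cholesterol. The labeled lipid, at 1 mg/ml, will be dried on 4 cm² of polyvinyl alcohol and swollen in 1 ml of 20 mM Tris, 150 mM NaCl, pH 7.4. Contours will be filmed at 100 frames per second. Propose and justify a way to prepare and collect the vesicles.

Model answer. The analysis requires untouched objects, yet they originate on a common surface. Whenever growth crowds such objects together, abrupt detachment risks releasing them in groups.

At this salt concentration, DOPC grows as crowded, attached hemispheres, by an unproven mechanism, and tapping yields clusters instead of the singles obtained in low salt. The cholesterol mixture may do the same. Contacts would then restrict flickering and could make the membranes seem too stiff.

I would therefore deposit little lipid and detach by gentle flow. I would spread about 5 µl, vacuum dry for two hours, swell for one, and softly pipette 200 µl up and down just above the film, avoiding tapping and sonication. Since this advice comes from DOPC, I would also tap a parallel chamber, count single, clustered and defective vesicles from both, and lower the load if the pipetted sample still contained clusters.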